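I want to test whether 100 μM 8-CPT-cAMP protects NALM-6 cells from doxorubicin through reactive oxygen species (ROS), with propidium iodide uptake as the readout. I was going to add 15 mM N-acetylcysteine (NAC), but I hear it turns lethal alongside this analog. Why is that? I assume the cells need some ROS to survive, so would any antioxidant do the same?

The pair causes heavy apoptosis in NALM-6 even without DNA damage, so it cannot answer your question. Scavenging alone doesn't explain this. Calcium and the cAMP effector EPAC1 contribute, while the trigger may be EPAC activation or the analog's chlorophenylthio chemistry.

Try 100 μM ascorbate, which avoids the killing in REH cells. Without doxorubicin, compare vehicle, analog, ascorbate and both at matched pH, reading propidium iodide at 24 hours. If the combination adds death, change scavenger. If it adds none, and CellROX Green shows that ascorbate lowers your treatment's ROS, use ascorbate.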